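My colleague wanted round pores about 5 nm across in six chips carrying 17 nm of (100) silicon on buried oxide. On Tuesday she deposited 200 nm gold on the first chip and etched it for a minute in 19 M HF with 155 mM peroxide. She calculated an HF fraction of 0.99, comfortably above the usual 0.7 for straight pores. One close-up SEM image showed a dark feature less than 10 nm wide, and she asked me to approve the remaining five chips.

Cut the peroxide to about 20 mM, with the HF unchanged, before etching another chip. The 0.7 guideline comes from bulk silicon, where a particle can keep moving downward. Here it meets oxide almost immediately, and the likely consequence of abundant oxidant is that etching continues laterally. At 155 mM, expect slits less than 10 nm wide that may run for micrometers. A narrow feature in one close-up cannot establish roundness.

I recommend this sequence.

1. Keep the 200 nm gold and count it in dark field. Its diameter is about 12 times the film thickness, well past the ratio of 1.1 above which particles detach in a low-peroxide bath. Between 0.8 and 1.1 they may lodge, and below 0.8 they sink through, leaving holes about 1.1 times their diameter.
2. Prepare a fresh 160:320:1 mixture, by volume, of water, 49% HF and 30% H2O2. A small splash on skin can kill, so full HF precautions are essential.
3. Cover any exposed backside oxide, then etch one test chip under a 10–20 µL drop for about 60 seconds.
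4. Search SEM fields several micrometers across before zooming in. If there are slits, try again with half the peroxide and the same HF.
5. Examine the oxide by differential interference contrast. A round through-pore gives a circular undercut, usually 200–300 nm across. Rely on that shape, since even a good bath leaves occasional surface tracks.
6. Count the undercuts to get the number of pores, and size the pores by TEM. Expect 4–5 nm, with a spread near 1 nm.

The test chip matters because the peroxide guidance is qualitative and rests on one HF concentration. Weaker HF, different doping or another catalyst would need recalibration. The recipe does not carry over to bulk silicon or to 5 nm films, which tend to fragment.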